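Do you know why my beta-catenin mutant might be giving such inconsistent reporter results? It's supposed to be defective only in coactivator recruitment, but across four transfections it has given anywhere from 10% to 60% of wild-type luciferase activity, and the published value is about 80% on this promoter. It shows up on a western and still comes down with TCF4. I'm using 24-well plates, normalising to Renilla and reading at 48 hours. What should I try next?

My best bet is that the mutant's protein level varies between transfections and is lower than wild type. A visible band and TCF4 binding don't exclude that. The published 80% may also come from a saturating dose, which would hide a partial defect.

Titrate both constructs side by side at 10, 30, 100 and 200 ng per well, with about 100 ng reporter, 5 to 10 ng Renilla and empty vector to equalise DNA. Use master mixes and triplicates, read at 24 and 48 hours, and blot the same lysates quantitatively for the tag.

- If activity matches wild type at equal protein levels, expression is the problem. Make fresh preps of both plasmids together, and adjust doses to match protein.
- If raw Renilla shifts with construct or dose, normalisation is distorting the result. Use less Renilla plasmid, change its promoter or normalise to total protein.
- If wild-type induction itself swings, standardise passage and density, and use the earlier reading, before the cells overgrow.

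Sequence both plasmids too, checking that they share the same backbone and stabilising mutation, if any. Include empty vector and a reporter with mutated TCF sites.

If the mutant stays low at matched expression, believe it, since coactivator dependence varies between cell lines. Should the scatter persist, switch to inducible stable lines, ideally lacking endogenous beta-catenin.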